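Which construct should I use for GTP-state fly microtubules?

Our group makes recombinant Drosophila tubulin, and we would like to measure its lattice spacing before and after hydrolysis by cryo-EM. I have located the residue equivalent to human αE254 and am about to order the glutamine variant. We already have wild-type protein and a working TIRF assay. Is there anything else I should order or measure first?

Order the asparagine variant as well, and plan to copolymerize the two with glutamine in the minority. With human tubulin, Q alone makes curved microtubules that grow and nucleate too readily. Its expansion over GDP is about half that of the best mimic, so you could mistake a mutation effect for a species difference.

Try 20% Q and 80% N at 10 µM total with 1 mM GTP. That ratio is established only for human α1B/βIII, so you must titrate the fly proteins yourself.

In your TIRF assay, hold total tubulin constant, add about 40 nM fluorescent EB3, and sample 5–30% Q closely. Include each pure mutant and the matching fly wild type. Fit speed against Q fraction with a saturating exponential. You want wild-type speed with straight growth and uniform decoration.

Because you tuned speed, it cannot also serve as validation. Compare nucleation, persistence length and protofilament number separately, and verify the polymer's composition by mass spectrometry. Finally, reconstruct undecorated filaments without symmetry, and describe them as a mimic.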